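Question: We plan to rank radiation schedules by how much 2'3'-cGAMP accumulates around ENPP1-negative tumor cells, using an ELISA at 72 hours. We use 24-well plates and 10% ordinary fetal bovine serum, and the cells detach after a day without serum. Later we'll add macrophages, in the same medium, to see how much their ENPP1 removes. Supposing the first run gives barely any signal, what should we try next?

Best answer: Your medium has an ingredient that both supports the cells and consumes the analyte. In that position, people often write off every version of the ingredient, assuming that a treatment aimed at something else will have spared the troublesome activity. Yet the purpose of a treatment is an incomplete guide to what survives it.

Ordinary serum contains soluble ENPP1, so it makes cGAMP release look smaller than it is. Omitting serum would cost you your cells, and an inhibitor would block the macrophage enzyme too. Charcoal-stripped serum looks equally unhelpful, because stripping targets small lipophilic molecules and leaves most protein. Dismiss it on those grounds, though, and you lose your most convenient option.

Commercial charcoal-stripped fetal bovine serum can lack cGAMP-hydrolyzing activity. Why is unknown, and the evidence concerns one product, so qualify your bottle. Add 100 ng/mL cGAMP to cell-free medium containing 10% stripped serum, and sample immediately and at about 20 hours. Expect most to remain, and dilute both samples alike, 1:50 for a curve centered on 2 ng/mL. Include a 72-hour sample to cover your longer experiment.

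If recovery is close to complete, wash away the old medium and repeat the irradiations in that lot, with no inhibitor. When you add macrophages, run cell-free wells alongside.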